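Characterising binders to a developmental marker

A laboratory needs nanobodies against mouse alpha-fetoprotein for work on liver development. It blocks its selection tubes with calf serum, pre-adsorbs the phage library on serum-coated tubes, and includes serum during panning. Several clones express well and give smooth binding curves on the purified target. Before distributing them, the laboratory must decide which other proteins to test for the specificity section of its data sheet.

The usual choice is a few unrelated proteins, with serum components omitted because the library was pre-adsorbed against them. This assumes that depletion worked. Clones that bind a blocker protein can survive, and may bind it as tightly as their target.

Begin instead by listing the blocker's proteins and finding the target's relatives by fold and sequence. Alpha-fetoprotein belongs to the albumin family, so bovine serum albumin is the priority here, particularly if serum-only wells give a strong phage ELISA signal.

Titrate purified albumin and the target over the same concentrations, with the same orientation and fitting model. Report Kd(albumin)/Kd(target) for every clone. Values near one indicate no discrimination. Include an unrelated serum protein, such as transferrin, at the top concentration, and test the parent scaffold on all three proteins. Albumin binding with those controls negative suggests a shared epitope.

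If selectivity is inadequate, change the blocker, counter-select with purified albumin and measure again. Evidence on depletion failure is sparse, so only these titrations can settle the matter for a particular clone.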